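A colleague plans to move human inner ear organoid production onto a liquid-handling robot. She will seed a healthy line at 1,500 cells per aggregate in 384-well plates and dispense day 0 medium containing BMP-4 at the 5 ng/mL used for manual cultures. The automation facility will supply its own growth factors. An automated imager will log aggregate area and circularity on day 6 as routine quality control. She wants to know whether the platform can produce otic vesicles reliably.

The main weakness is carrying 5 ng/mL over to the facility's BMP-4. In inner ear organoids, a different lot or supplier can reportedly change the appropriate dose up to sixteenfold, so a dosing problem could be blamed on the robot.

She should have it dispense 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL of the facility's lot. Imaging should move to day 3, before the aggregates can become too dense, and should measure outer epithelial thickness, which tracks dose more consistently than area or circularity. Three positions on about ten aggregates per dose will do. More BMP-4 gives a thinner layer.

The usual target, 36 ± 6 µm, comes from healthy 3,500-cell aggregates in E6 with Matrigel, SB431542 and FGF-2, and even there results vary by lab. For her smaller aggregates, it is only a place to start. She should culture every dose to day 21, count aggregates with vesicles staining for CDH1, TFAP2A and SOX10, and program the best dose, using its day 3 thickness as the platform's reference.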